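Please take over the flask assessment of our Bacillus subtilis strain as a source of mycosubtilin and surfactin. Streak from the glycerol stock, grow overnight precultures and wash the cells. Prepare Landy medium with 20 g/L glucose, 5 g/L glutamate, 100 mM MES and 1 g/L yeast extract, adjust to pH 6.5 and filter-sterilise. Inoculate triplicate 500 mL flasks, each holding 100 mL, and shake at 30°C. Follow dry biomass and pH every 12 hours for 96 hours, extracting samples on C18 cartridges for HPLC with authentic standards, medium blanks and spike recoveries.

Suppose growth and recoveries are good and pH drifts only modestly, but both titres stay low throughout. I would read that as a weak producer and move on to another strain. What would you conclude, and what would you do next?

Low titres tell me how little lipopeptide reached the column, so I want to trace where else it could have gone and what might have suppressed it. Good recoveries make loss on the cartridge unlikely, and Landy medium normally supports these products. That leaves the large addition to it, 100 mM MES. Would any planned control notice if the buffer inhibited synthesis? Standards and spikes test only the measurement of product already made. Medium blanks contain no cells. Biomass reports growth, which can continue while secondary metabolism is depressed, and a steady pH shows only that the buffer buffers. The triplicates all contain MES, so they would agree on the same low answer.

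Reasoning exposes that gap but cannot say whether MES does harm. The answer comes from a small amount of experimental data on B. subtilis, where 100 mM MES can lower both titres severalfold compared with MOPS. The mechanism is unresolved, and how widely strains share the effect is uncertain.

I would keep the strain and rerun it in triplicate with MES replaced entirely by 100 mM MOPS (20.9 g/L), still starting at pH 6.5. I would sample through 96 hours, since surfactin can rise late, and judge the strain on those titres.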